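An immunologist handed an "inactive control" DNA strand would expect it to do nothing. Yet the usual control for one immune receptor blocker can stimulate mouse immune cells, by an unknown route, and at higher doses can inhibit them. When it inhibits, the real blocker looks weaker by comparison. Whatever a control does gets written into the result.

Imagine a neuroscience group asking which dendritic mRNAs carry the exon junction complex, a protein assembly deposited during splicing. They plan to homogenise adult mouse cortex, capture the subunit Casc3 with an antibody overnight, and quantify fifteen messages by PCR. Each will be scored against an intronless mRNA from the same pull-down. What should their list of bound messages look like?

The intronless message is their control strand, inactive by description. In human cells, however, Casc3 and its fellow subunit eIF4A3 crosslink to intronless RNAs above control levels. If that holds in cortex, the list will be too short, with strong binders retained and weak ones lost. Unlike the immunologist's strand, which can distort in either direction, a bound reference pushes these scores only downwards.

Human findings are themselves inconsistent between laboratories, so for mouse brain this is a reason to check. Swapping in another intronless RNA won't settle it, because none can be presumed unbound. The group should divide each homogenate into input, Casc3 pull-down and a pull-down with equal matched IgG, then score every message against its own IgG recovery. Two or three intronless RNAs should join the test panel. Any that is truly negative should come down at about the IgG level, and be recovered no less from Casc3-depleted material.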